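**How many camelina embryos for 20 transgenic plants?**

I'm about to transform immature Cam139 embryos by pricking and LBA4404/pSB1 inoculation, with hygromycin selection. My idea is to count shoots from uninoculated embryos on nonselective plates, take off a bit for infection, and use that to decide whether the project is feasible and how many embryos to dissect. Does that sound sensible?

You need two pilots. Judge regeneration from pricked, inoculated embryos without hygromycin. They give upwards of double the shoots of pricked-only ones, so your shortcut undersells the explant, whether bacteria or media and handling turn out to be responsible.

Those extra shoots aren't proven to mean extra transgenics, so select another batch on hygromycin (50 mg/L, then 25 mg/L, two weeks each), root without it and screen all survivors. Expect about one transgenic per ten embryos, sometimes per twenty. Budget 200 to 400 embryos, and finalize from that batch.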